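To a geochemist, fresh rock seems the obvious blank for measuring weathering products. Yet it can release more into an extracting solution than weathered rock does, probably because grinding creates reactive surfaces. Subtracting it hides real products. Any baseline can mislead when its preparation imitates the process being measured.

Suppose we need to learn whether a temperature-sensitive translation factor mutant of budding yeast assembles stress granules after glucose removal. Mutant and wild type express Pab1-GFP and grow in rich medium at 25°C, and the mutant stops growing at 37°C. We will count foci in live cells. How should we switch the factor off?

Switching it off means treating the reference too, which could reproduce the defect we are seeking. Warming is the counterpart of grinding, although it lowers the baseline where grinding raises it. Against a wild type with few granules, a necessary factor would seem dispensable.

Because an hour at 37°C can itself inhibit these granules, resuspend mid-log cells in prewarmed 37°C medium with glucose for only ten minutes. Wash into warm glucose-free medium and image ten minutes later, beside fed and unshifted controls. If the mutant responds normally, try an hour at a semi-permissive 33°C and verify inactivation. If wild type responds weakly, use less heat and keep the starvation time unchanged.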